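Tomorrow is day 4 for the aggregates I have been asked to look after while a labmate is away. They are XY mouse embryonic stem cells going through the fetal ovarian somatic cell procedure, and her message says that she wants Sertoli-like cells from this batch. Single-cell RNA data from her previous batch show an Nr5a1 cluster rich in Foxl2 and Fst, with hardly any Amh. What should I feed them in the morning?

Repeating her feed would just give me ovarian-like cells again, so I must block WNT tomorrow. That means IWR1 at a full 20 μM, since the familiar 2 μM has no established effect here. The growth factors can stay as they are, with FGF9 at 2 ng/mL and BMP4 at 20 ng/mL, ideally in medium with 10% KnockOut Serum Replacement. Keeping an embryonic pro-ovarian signal feels odd, but the inhibitor produces working Sertoli-like cells despite it. I'll spare a few wells as untreated controls and compare Amh at about day 8.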